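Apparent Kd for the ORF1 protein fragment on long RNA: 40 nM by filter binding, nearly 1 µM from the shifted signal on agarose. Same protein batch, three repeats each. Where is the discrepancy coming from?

Most likely the gel underestimates affinity, because complexes dissociate during a long run but survive a few seconds of filtration. I'd provisionally trust 40 nM more, though the assays also count different things. These are the causes I'd consider, in order:

- Complexes may be falling apart in the gel, especially if you see smearing between the bands. Run shorter and colder in 0.5× TBE, and quantify loss of free RNA, since the shifted signal misses anything that dissociated.
- One bound protein can retain a long RNA on a filter, whereas a visible shift may take dozens. A 30 to 50 nucleotide RNA should bring the values closer.
- The gel may contain too much RNA, particularly if you detect it by staining. Just 10 ng/µl is about 30 µM nucleotides, enough to soak up 1 µM protein at 30 nucleotides per site. Use trace labelled RNA instead.
- The filter may be trapping aggregates. Spin the reactions first and see whether retention drops.

Start by reanalysing your existing images for free RNA loss. Check also whether the apparently free band creeps ahead of the RNA-only lane. Some small basic proteins speed up single-stranded DNA circles by compacting them, and although this may not hold for ORF1 on RNA, it could leave you scoring only aggregates as bound.

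Then split one titration between both assays, using identical buffer and competitor, at two RNA concentrations tenfold apart. A midpoint that follows RNA concentration indicates protein depletion, while one that changes with run time indicates dissociation.

If they still disagree, fluorescence anisotropy with a short labelled RNA will give you an equilibrium value without a separation step.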